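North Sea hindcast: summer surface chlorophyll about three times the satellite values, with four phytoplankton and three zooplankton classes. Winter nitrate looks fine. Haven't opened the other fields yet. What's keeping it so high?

My first bet is too little grazing, though chlorophyll alone can't separate that from excess pigment or nutrient supply. Good winter nitrate only shows that the starting stock is right.

Open summer phytoplankton carbon first, then zooplankton by class, surface nutrients and temperature profiles. These should distinguish the main causes:

- Grazing is too weak if carbon is high and one class dominates while its grazer stays scarce. Microzooplankton typically eat around 60 to 70% of daily production. Check the feeding links, then try halving that grazer's mortality or grazing half-saturation.
- There is too much chlorophyll per unit carbon if biomass looks reasonable. Summer surface C:Chl should be roughly 50 to 100 by weight, so a value near 25 could explain most of the gap. Correct the fixed ratio or the photoacclimation settings.
- Mixing is supplying too much if the central and northern North Sea lack a sharp thermocline. By July, surface nitrate there should be nearly exhausted, with a chlorophyll maximum at depth. Fix vertical mixing before touching the biology.
- Recycling is too fast if stratification is good but production stays high, mostly on ammonium. Try doubling detrital sinking speed or halving remineralisation.

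A map of the model to satellite ratio will narrow things further. An excess confined to the southern and continental coasts points instead to river loads, missing sediment denitrification or too little shading by suspended matter. Satellite chlorophyll is also least reliable there, although turbidity usually biases it high, which wouldn't explain your gap. Use a product suited to shelf waters and compare matching cloud-free days.

Test one change at a time, running from a February restart through August, and check that the spring bloom survives. If nothing stands out, compare with ICES bottle chlorophyll to confirm the size of the bias, then calculate a summer nitrogen budget for the surface layer to find which supply or loss is out of line.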